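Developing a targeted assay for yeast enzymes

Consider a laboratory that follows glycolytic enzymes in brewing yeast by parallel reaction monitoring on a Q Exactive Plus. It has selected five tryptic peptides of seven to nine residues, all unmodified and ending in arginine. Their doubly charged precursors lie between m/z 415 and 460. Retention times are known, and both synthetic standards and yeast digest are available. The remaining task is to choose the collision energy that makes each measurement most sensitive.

The most important decision is where the search begins. For these peptides, it should begin at a direct collision energy (CE) of 10, the instrument's minimum, because their fragment signal is usually greatest at 10-12.

Convention suggests a much higher value. The usual normalized collision energy (NCE) is 27, and the conversion for doubly charged ions is CE ≈ NCE × (m/z ÷ 500) × 0.9. At m/z 440 this yields about 21, roughly double what is needed. Even a search extending several units below it remains too high. The likely explanation is that a mobile proton makes short peptides easy to cleave, so additional energy mainly breaks up the fragments to be measured.

The procedure has five steps.

1. Inject the standards at CE 10, and increase the setting by 2 in successive injections until the signal has clearly declined.
2. For each peptide, plot the areas of roughly the ten strongest fragments, along with their sum. A curve that only descends is a normal outcome. Report its maximum as being at the instrument limit, because a lower energy might be better still.
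3. If NCE settings are also of interest, acquire them as a separate series. The conversion is too approximate to replace that measurement.
4. Examine the fragments in yeast digest, where the most intense often suffer interference. Select a clean quantifier and choose CE again from its individual curve, preserving enough qualifier signal to check ion ratios.
5. Run the finished method and NCE 27 in triplicate to confirm the benefit.

The starting range rests on few peptides and one instrument, and exceptions occur, so each peptide's own curve decides. The range does not apply to triply charged ions and is unverified for lysine-terminated peptides, modified peptides and other instruments. Heavier precursors generally need more energy, and the best setting for identification may differ.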